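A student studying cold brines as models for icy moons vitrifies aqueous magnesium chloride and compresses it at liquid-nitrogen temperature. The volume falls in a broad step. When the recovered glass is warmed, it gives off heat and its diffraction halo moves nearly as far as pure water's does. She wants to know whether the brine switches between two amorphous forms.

Does resembling water settle it?

No. A solute-dominated glass can produce these signs by relaxing.

Which measurement matters most?

She should scan pressure-annealed glass just past its exotherm, anneal, cool, and rescan. A separate, lower first-scan glass transition supports polyamorphism. One large transition in both scans, matching concentrated brine, favors relaxation. A large rescan step alone decides nothing.

How should she verify her reading?

Diffraction every 2 K should show coexisting halos for polyamorphism or drift for relaxation. Evidence is mixed and may not transfer between salts, so she should test several concentrations.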